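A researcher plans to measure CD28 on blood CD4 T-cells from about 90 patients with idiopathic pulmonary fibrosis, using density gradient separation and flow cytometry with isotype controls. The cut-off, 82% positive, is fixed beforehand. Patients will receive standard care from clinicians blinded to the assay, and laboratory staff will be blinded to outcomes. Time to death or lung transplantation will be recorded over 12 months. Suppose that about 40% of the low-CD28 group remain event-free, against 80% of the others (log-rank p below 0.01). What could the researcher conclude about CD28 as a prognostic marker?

If this result turned out to mislead, where would I look? Blinding and a fixed cut-off protect the measurement, but they cannot tell me whether the endpoint means what I think it does. Transplantation depends on eligibility and donor supply, so the low-CD28 group might simply contain more good surgical candidates.

How plausible is that? Clinicians cannot select on a result they never see, so CD28 would have to track eligibility indirectly, and strongly enough to explain much of a 40-point gap. Yet CD28 loss tends to accompany older age, which generally counts against transplantation. Transplants in this disease also usually go to patients who are deteriorating, and censoring them would discard some of the worst outcomes. I think the combined endpoint is sound, though I would report its two components separately.

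I also wonder whether low CD28 merely reflects age, cytomegalovirus infection or more advanced disease. Some overlap is likely, but that would affect what the marker adds to existing predictors. It would still identify patients who fare worse.

So I would conclude that CD28 expression below the preset 82% cut-off predicts poorer 12-month transplant-free survival in this cohort, with roughly three times the risk of death or transplantation (60% against 20%). I would not yet claim that CD28 loss causes progression or adds information beyond lung function. The next steps are a small Cox model including age, forced vital capacity and diffusing capacity, followed by validation of the same cut-off in another cohort.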